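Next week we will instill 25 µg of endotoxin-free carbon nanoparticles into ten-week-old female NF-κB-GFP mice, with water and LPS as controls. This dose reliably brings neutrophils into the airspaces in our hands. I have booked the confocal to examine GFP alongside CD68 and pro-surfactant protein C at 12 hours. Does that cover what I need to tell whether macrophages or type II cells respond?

Co-staining is the customary choice, but carbon will probably leave both populations without visible GFP, even with neutrophils present and LPS slides glowing. You would be unable to exclude either.

Let qPCR decide instead. Purify type II cells and lavage macrophages at 12 hours, adding macrophages at 3 and 6 hours, from four or more independent preparations per treatment. Keep neutrophils out. Compare reference-normalised Cxcl1, Cxcl5, Tnf, Nfkbia and Nfkbiz with the same cells from water controls, and accept reproducible induction of several genes as a response regardless of staining.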